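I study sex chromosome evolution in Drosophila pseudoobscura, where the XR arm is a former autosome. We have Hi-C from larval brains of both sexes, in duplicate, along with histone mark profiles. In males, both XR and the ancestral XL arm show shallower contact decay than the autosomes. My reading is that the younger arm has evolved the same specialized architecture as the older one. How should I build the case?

Most people would first equalize read counts, perhaps remove inter-homolog reads from the females, and credit any remaining difference to evolution. However, fly homologs pair in somatic cells, and both male X arms lack a partner. Subtracting inter-homolog contacts predicts a steeper curve, but assumes that the remaining copy keeps its shape. When a simulated chromosome is allowed to refold alone, its curve becomes shallower, probably because it is more flexible. Your arms could therefore resemble each other simply because both are unpaired.

1. Downsample raw cis counts to equal coverage, and balance each chromosome separately, omitting the first two diagonals.
2. With 25 kb bins, take the median at each separation and fit log P = a + b log s over 50–375 kb, checking linearity.
3. Compare each male arm with its female counterpart and with the spread among autosomes. Repeat across replicates and normalizations.
4. Build self-avoiding, semiflexible copolymers from 10 kb beads labelled using your female histone profiles. Begin with 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and a density of 0.009 bp/nm³.
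5. For the paired run, start homologs together and tether 100% of active, 75% of Polycomb and 50% of other beads, unless you have estimates for your species.
6. For the unpaired run, start them apart with no tethers and rerun the dynamics with everything else fixed. This is the essential control, because it lets contacts redistribute.
7. Sample a few hundred trajectories per condition, count contacts within 160 nm, and fit as above.
8. Split measured and simulated curves by state. Unpairing should shift all states similarly, whereas active chromatin decays slowly even when paired.

Only flattening beyond the pairing prediction would suggest specialized architecture. That prediction comes from a single whole-chromosome model, so vary the rigidity and tethering to see whether your conclusion survives.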